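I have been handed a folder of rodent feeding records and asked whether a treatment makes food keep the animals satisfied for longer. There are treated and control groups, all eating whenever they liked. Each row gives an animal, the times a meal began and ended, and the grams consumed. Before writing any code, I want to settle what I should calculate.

My first thought is to divide each pause by the meal before it. But an animal eating 0.5 g on top of 1.5 g is as full as one eating 2 g from empty, and would score four times higher for the same pause. Division also mixes baseline waiting with the delay food causes.

So I need a running estimate of gut contents, emptying as dx/dt = −k√x. I will start each animal at zero after a long pause. At each meal, the leftover is max(0, √(previous ending fullness) − k × gap/2)², where gap is the time since eating stopped. Adding the grams eaten gives the new ending fullness.

Without emptying data, I will pick the k that best predicts held-out control intervals, use it for everyone, and rerun at half and 1.5 times that value.

Then I will fit `interval ~ fullness * group + (1 | animal)` to complete intervals, separately for each light phase. The intercept estimates baseline waiting, and the slope estimates delay per gram. I will compare slopes and predicted pauses at matched fullness, remembering that fullness is only modelled.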